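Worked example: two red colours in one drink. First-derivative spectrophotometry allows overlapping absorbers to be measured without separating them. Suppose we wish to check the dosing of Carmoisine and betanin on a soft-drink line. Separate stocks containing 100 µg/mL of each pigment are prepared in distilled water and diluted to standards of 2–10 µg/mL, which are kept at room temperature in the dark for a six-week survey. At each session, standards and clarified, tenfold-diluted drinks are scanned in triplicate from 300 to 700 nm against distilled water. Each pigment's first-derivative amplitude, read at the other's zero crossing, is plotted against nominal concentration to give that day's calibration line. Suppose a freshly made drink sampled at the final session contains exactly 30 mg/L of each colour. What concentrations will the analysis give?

The calibration assumes that the standards still contain their nominal concentrations. That is reasonable for Carmoisine, a stable azo dye. Betanin, however, hydrolyses and oxidises in water at room temperature, even in darkness, on a timescale of days to weeks. By week six, much of it will have gone.

Each diluted drink contains 3 µg/mL of each pigment. If the betanin standards retain a fraction f of their colour, the calibration slope shrinks by that factor and the drink reads as 30/f mg/L. For illustration, half remaining gives 60 mg/L, and a quarter gives 120 mg/L. The line may still look straight, and rescanning the same faded standards each session corrects nothing. Betanin's yellowish breakdown products contribute little near its zero crossing at about 535 nm, where Carmoisine is read.

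The analysis will therefore give about 30 mg/L for Carmoisine but well above 30 mg/L for betanin, possibly several times that, depending on how far it has faded. Betanin standards must be freshly prepared for each session.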